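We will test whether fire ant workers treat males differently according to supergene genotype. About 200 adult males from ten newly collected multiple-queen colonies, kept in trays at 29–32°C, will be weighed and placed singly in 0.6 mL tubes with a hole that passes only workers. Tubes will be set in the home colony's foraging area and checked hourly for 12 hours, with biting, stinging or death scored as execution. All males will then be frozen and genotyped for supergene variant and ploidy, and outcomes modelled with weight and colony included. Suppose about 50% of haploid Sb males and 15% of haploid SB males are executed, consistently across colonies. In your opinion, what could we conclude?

Your comparison rests on whether anything besides worker behaviour separates the two kinds of male. Confinement outside the nest could provoke attacks and raise both rates. But both genotypes get the same tubes and their own nestmates, and are scored before anyone knows their genotype. General provocation cannot produce 50% against 15%. If the tubes made workers attack Sb males in particular, that would still be differential treatment.

The error that might not cancel is scoring death as execution, because Sb males tend to be lighter and may be frailer. To explain the whole gap, though, about 40% of the Sb males that would otherwise be spared (35 of 85) would have to die unaided within 12 hours. That is implausibly high for adults at their normal rearing temperature with workers able to reach them, and your model already accounts for weight. You can confirm it from your records by reporting witnessed biting and stinging separately from unexplained deaths. Sterile diploid males, often common in multiple-queen colonies, could reduce your haploid numbers, but ploidy typing keeps them from confounding the contrast.

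Provided the genotype effect holds in your model, I would conclude that workers from multiple-queen colonies discriminate among haploid males by supergene genotype, attacking or killing Sb males about three times as often as SB males in this assay, beyond what weight or colony explains. The result would not identify the cue, and the percentages should not be read as execution rates in undisturbed field nests.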